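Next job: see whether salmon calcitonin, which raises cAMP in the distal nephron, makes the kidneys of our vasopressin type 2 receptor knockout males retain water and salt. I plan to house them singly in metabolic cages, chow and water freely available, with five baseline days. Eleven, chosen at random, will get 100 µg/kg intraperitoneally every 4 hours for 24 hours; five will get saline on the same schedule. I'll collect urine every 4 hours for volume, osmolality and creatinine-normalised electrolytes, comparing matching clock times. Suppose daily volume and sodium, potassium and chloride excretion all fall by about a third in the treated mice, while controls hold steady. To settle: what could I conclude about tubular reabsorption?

I start from mass balance. Over a day, urinary sodium, potassium and chloride largely follow what a mouse absorbs from its food. In these knockouts, which can barely concentrate their urine, volume also follows the solute load. Excretion could therefore fall because the tubules retain more or because less comes in.

That makes me ask what else salmon calcitonin does. It is a potent, long-acting amylin receptor agonist that suppresses feeding in rodents at doses well below 100 µg/kg, and I would be giving it six times, including throughout the dark feeding period. Eating roughly a third less could explain my whole result, and a drop that large or larger is likely. A parallel fall in all three ions and water is just what I would expect from it. Saline controls cover handling and time of day, but they keep eating. Creatinine normalisation doesn't help, because creatinine production continues while dietary salt falls.

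I also wonder about filtration. These polyuric mice dehydrate quickly if they drink too little, which could reduce the filtered load. That is less certain than the appetite effect, but body weight and plasma creatinine would help reveal it. A rise in urine osmolality, especially in the first collection, would hint at a direct action, although dehydration could contribute to that too.

So I could conclude that calcitonin lowers excretion, but not that it increases tubular reabsorption directly, and reduced feeding would probably explain much of the fall. I would measure food intake, water intake and weight at each collection, and add saline controls pair-fed to the treated mice interval by interval, with water always available. With plasma electrolytes and a filtration measurement, I could then calculate balances and fractional excretion. Lower excretion than in pair-fed mice, at comparable filtration and hydration, would support a tubular effect.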